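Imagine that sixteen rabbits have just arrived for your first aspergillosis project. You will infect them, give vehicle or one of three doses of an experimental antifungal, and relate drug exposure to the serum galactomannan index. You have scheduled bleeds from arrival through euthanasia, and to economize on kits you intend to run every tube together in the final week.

Spend one kit early. Some rabbits read high before infection and stay high, so they look like treatment failures and tend to inflate your exposure target. Subtracting that background is unreliable because it can conceal change. Assay during acclimatization with a preset cutoff, starting from 0.5, and replace animals that remain positive on a fresh sample. Repeat within a day before inoculation, and see the numbers before you randomize. We know little about how common this is, so let your own animals tell you. Today you can swap a rabbit, whereas in the final week you can only discard its response data.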